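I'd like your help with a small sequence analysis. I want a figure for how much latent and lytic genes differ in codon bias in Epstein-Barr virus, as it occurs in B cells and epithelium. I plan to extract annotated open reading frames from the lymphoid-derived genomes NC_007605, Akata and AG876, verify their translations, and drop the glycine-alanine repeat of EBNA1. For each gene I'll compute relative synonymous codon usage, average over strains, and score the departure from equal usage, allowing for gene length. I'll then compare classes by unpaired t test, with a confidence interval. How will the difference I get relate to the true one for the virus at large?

Your score responds only to the codons written in the genome, so the source tissue matters only if epithelial virus carries different sequences. EBV shuttles between B cells and epithelium within each host, changing its gene expression while keeping essentially the same genome. Strains differ by roughly a percent or less in most genes, mainly by geography and type. The major exceptions, EBNA2 and the EBNA3 genes, are covered by including type 2 AG876. Shifting a class average appreciably would require many synonymous changes in a consistent direction, far more than epithelial isolates are likely to supply.

Base composition can also produce the signal. With a genome of about 60% GC, genes would depart from equal usage even without selection on codons. If the classes truly did not differ, you would see nonzero scores in both and a difference near zero. A difference driven by third-position GC would still be real codon bias as you define it, though it wouldn't demonstrate translational selection.

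Short genes and repeats can inflate scores as well, but you allow for length and remove the most extreme repeat. Remaining repeats, notably in EBNA-LP, could move individual scores, but are unlikely to overturn the comparison.

Your difference should therefore be a good estimate for EBV at large, in both B cells and epithelium, with no appreciable bias from using lymphoid genomes. Report it as excluding the glycine-alanine repeat. The interval may be fairly wide because there are only about nine latent genes, and adding strains would barely narrow it.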